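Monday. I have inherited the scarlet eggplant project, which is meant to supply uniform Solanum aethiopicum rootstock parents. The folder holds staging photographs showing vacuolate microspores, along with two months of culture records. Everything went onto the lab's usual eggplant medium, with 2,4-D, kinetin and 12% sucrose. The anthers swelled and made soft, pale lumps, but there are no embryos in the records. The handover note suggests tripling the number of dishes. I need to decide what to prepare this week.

Tripling the dishes would probably triple my callus. The staging looks sound, so my first suspect is the induction medium. In common eggplant, some genotypes that only callus on 2,4-D and kinetin form embryos directly on a leaner medium without auxin. That evidence comes from a single eggplant family, so I must check whether it carries over to this species.

I will make 2.2 g/L MS with vitamins, 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite. Each genotype gets three dishes of 15 anthers on this and three on the old recipe. All buds will have 24 hours at 4 °C before sterilisation. Cultures will spend eight dark days at 35 °C, then go to 25 °C with 16 hours of diffuse light, with transfers every 15 days on R regeneration medium.

I will start looking in the first week and hope for recognisable embryos within a month. Embryos and callus get separate columns, ignoring filament growth. I will scale up only when I have a normal embryo yield to calculate from, and will confirm origin by ploidy and markers.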